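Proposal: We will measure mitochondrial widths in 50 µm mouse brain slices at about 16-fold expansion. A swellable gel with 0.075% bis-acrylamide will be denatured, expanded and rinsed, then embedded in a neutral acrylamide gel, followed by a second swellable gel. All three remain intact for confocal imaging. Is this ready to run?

Review: Nearly. The plan builds one network inside another and expects them to move independently. A material that has set can still carry reactive ends, and repeating the reaction that made it can attach the new material to the old.

Here the ends belong to bis molecules that reacted on one side only. The resulting ties would probably reduce swelling or make it patchy, so mitochondria could look narrower or more variable than they are.

Those leftover vinyl groups are attached to the gel, so they must be consumed before more monomer arrives. After the first expansion, agitate the gel gently in 0.2% ammonium persulfate (APS) and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C. Wash in water for 30 minutes warm and 30 minutes at room temperature. Repeat after the neutral gel, and include an untreated adjacent slice to measure the benefit.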